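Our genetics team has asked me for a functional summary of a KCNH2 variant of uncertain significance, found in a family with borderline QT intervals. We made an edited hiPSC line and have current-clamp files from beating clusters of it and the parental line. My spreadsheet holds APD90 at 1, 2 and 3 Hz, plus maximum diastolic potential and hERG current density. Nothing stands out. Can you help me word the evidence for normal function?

Hold the summary until you have analysed unstimulated beats, because everything in that spreadsheet could look normal with a gating defect. Channels that close too quickly can give normal current density yet supply less outward current late in diastole. Spontaneous beats then launch from a less negative voltage, which probably reshapes them. Pacing gets in ahead of this drift, and maximum diastolic potential is measured too early to show it.

1. Declare spontaneous and paced APD90 as joint endpoints, with correction for two tests. Label reanalysis of old files as exploratory.
2. Obtain 1–2 minutes of steady activity before any stimulation, with holding current off.
3. Drive clusters at 1 Hz until APD is steady, roughly a minute, using 3 ms pipette pulses at 1.2–1.3 times threshold. If intrinsic beats break through, choose the lowest rate that controls both lines.
4. Work down towards 0.2 Hz where feasible, then try 2, 3 and 4 Hz. Tabulate capture by line. Rely on the slow rates, because fast ones exclude the very clusters with long APDs.
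5. In every condition, average at least ten consecutive stable beats. Report APD20, APD50, APD90, cycle length, amplitude, maximum upstroke velocity, the most negative diastolic voltage and the take-off voltage immediately before the upstroke or stimulus.
6. If prolongation appears only spontaneously, examine rate. Equal or faster beating in the variant makes rate an unlikely explanation. Slower beating calls for comparison at overlapping cycle lengths. Validate any correction formula on your paced recordings.
7. Look for a depolarised take-off that pacing abolishes, together with a slowed upstroke and extended APD20. Seek support from deactivation kinetics and monolayer field potentials at 0.8 Hz, since pacing does not always mask a difference.

Describe both modes to the geneticists. A difference confined to spontaneous beating that survives the rate check argues against reporting normal function, although it does not establish pathogenicity. Support for this mechanism is narrow, so confirm the finding in an independent clone.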